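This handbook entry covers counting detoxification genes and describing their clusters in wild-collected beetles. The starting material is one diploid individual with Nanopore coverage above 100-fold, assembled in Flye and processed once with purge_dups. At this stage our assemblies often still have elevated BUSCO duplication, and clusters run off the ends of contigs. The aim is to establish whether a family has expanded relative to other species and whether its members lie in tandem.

Rebuild the assembly before counting. Leftover alleles pass for extra genes, and purging again cannot restore clusters broken by divergent haplotypes.

1. Align reads with LAST and last-split to the full draft, with its flagged haplotigs, so that each read can find its own allele.
2. Remove reads assigned to haplotigs. Retain unaligned reads, which may hold missing sequence.
3. Assemble the surviving reads anew with Flye. This step matters most, because fewer graph forks allow longer contigs.
4. Rerun purge_dups with revised cutoffs, as filtered regions lose about half their depth. Cycle through these steps until it reports no haplotigs, keeping each version.
5. Select the version that best trades contiguity against BUSCO duplication, since later is not always better. Reject any with appreciably reduced completeness, which could mimic gene loss.
6. Confirm that it improves on the once-purged draft, because the procedure rests on only a few tunicate assemblies.
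7. Polish, annotate and count, checking each copy with unfiltered reads. True copies should generally show full depth. Report clusters as haplotype mosaics, because they are not phased.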